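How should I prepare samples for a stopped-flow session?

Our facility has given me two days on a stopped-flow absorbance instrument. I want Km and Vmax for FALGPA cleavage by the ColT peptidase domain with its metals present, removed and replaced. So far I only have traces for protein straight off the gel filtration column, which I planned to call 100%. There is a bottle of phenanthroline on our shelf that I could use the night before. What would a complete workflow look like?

The decision that matters most comes the night before: use EDTA. Overnight exposure to 10 mM phenanthroline permanently removes about half of this domain's activity. Zinc, calcium and the two together all fail to restore it, so your "replaced" samples would look like your "removed" samples even though the enzyme needs zinc.

1. Incubate the protein overnight at 4 °C with 10 mM EDTA. Carry a mock sample alongside it.
2. Desalt both into 250 mM Tricine, 400 mM NaCl, pH 8.2, with no added metals. Tricine binds zinc, so retitrate zinc if you substitute another buffer.
3. Adjust to 0.1 mg/ml. Give portions of each sample no metal, 10 µM ZnCl₂, 10 mM CaCl₂, or both, and wait 30 minutes at 4 °C.
4. Match the metals in both syringes. Record at 345 nm and 25 °C with about 10 µg/ml enzyme after mixing.
5. Run an extra stripped sample with 1 mM EDTA present during the reaction. This gives your lowest baseline, typically under a quarter of full activity.
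6. Cover about 0.03 to 3.5 mM FALGPA after mixing, using a path length that keeps absorbance in range. Fit steady-state initial rates to v = Vmax[S]/(Km + [S]). Repeat the triplicates independently, since scatter can exceed single-metal effects.
7. Normalize to the mock given both metals. Gel-filtered protein may be only half active, so your proposed reference could double the apparent recovery.

Expect little from either metal alone and around a fourfold gain from both, mainly in Vmax. One enzyme dilution should cover everything. Substantial activity after overnight EDTA is normal, possibly because a closed conformation shields some metal, so do not keep stripping in pursuit of zero.

These expectations rest on narrow evidence, and other labs report mixed outcomes. Before your booking, try both chelators with all four additions in an ordinary spectrophotometer.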